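A psychologist would naturally assume that children's recall of arithmetic answers reflects how long they held them. But answers to short sums are also easier to remember, possibly because fewer subtotals compete. When those answers get the longest waits, forgetting can appear reversed.

An immunologist may similarly read equal cytokine release as equal stimulation by two bacterial strains. Yet macrophages can swallow more of a mutant, probably concealing its weaker effect per bacterium. In both cases, the comparison carries an uncounted second influence.

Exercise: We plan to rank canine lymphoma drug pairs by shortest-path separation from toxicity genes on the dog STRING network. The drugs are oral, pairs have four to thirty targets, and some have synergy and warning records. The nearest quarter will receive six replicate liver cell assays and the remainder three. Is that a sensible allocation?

Solution: Target number or centrality could be the second influence here, shortening paths as easy sums lift recall or uptake lifts cytokine. That cause is unproven, but in human cancers synergistic, unflagged pairs tend to lie nearer both disease and toxicity genes than antagonistic, flagged ones. Suspect that the extra replicates would go to the wrong pairs.

Keep replication equal until you have checked the direction in the annotated pairs, since proximity cannot be assumed to mean risk. Also propagate from their targets by random walk, with restart 0.5, and test non-target genes above the ranking's elbow for enrichment. Allocate by liver injury enrichment only if flagged pairs score higher. Leave out cardiotoxicity and neurotoxicity, which can stay reversed even in humans.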